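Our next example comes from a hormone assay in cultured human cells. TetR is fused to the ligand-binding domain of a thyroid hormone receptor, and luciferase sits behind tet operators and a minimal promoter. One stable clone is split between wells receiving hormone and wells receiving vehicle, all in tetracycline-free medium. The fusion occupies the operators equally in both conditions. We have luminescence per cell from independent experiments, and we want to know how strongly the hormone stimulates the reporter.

Notice that TetR stays on the operators in both sets of wells. Attribution becomes a problem when you use anhydrotetracycline to release a whole fusion and then credit the lost signal to its domain. TetR alone can drive expression in some systems, so that experiment needs a matched TetR-only line.

Here, TetR binding does not change, so it cannot explain the difference between wells. The ordinary calculation answers our question. Subtract background, divide the hormone reading by the vehicle reading, and report that fold induction with its uncertainty across experiments.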